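Can a trusted preparation hide the thing it is supposed to reveal? Bacteria can be made to build two types of enzyme-filled protein shell, similar in size. The standard purification for either type can return its enzyme activity with no trace of the other's. The reason is unknown, but a whole population goes unseen.

In genome analysis, the reason for a comparable loss is understood. Requiring each DNA site to be readable in almost every individual removes variable sites disproportionately, and estimated diversity falls. The cases share a pattern, in which a routine step decides what is available to count.

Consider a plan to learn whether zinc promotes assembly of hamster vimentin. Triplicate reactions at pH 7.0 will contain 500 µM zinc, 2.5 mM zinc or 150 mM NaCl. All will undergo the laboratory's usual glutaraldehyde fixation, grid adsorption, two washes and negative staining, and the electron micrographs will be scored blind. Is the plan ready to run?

One recovery procedure is being trusted for potentially different products, and it will favour whichever suits it. NaCl filaments resemble the shell that the purification was designed for, while adsorption and washing act as the site filter. Zinc bundles go missing, probably at those steps, so zinc would wrongly be judged ineffective.

The plan therefore needs unwashed light microscopy, for which the bundles are large enough. On glass slides, add 5 µL of 1 or 5 mM ZnCl₂ to 5 µL of 10 µM vimentin. Cover, wait 15 minutes, and image by differential interference contrast, with a zinc-only control. Verify the fibres by fluorescence using labelled and unlabelled protein at 1:4. Electron microscopy remains the readout for NaCl.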